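## GDCA can solidify GAM broth

When you compare bile salt tolerance by hourly OD600 readings, it is natural to use every salt at 0.1% and expect the broth to stay liquid. However, Gifu anaerobic medium (GAM) gradually turns solid with 0.1% glycodeoxycholic acid (GDCA), although the evidence is anecdotal. The cause isn't established.

The usual 0.1% still works for glycocholic acid (GCA), taurocholic acid (TCA) and taurodeoxycholic acid (TDCA), even though TDCA shares GDCA's deoxycholate core. With these three at 0.1% and GDCA at 0.05%, you can follow *Lactobacillus paragasseri* JCM 5343 in GAM for six hours at 37°C under anaerobic conditions.

Whether the same concentrations suit other strains, broths or reagent lots isn't established.

## Lowering GDCA or moving to agar

For a time course, start with 0.05% GDCA and keep the other three salts at 0.1%. State the concentrations with your results, because GDCA is at half the dose of the others. You have avoided solidification if the culture still flows and pipettes normally at the last reading. Look for precipitate too, since it adds to OD600 and this strain forms it on agar containing TDCA.

If you need GDCA at 0.1% or more, start with a minimum inhibitory concentration assay on MRS agar. Use plates containing 0.1%, 0.25%, 0.5% and 0.75% bile salt, and incubate them anaerobically at 37°C for five days. This gives a growth endpoint but no time course. The assay is working if a plate without bile salt shows growth and you can clearly score growth or its absence at each concentration. Expect about 0.25% GDCA to stop this strain from growing.

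## Checking flow before the assay

Run a pilot, which costs only a few tubes and six hours. Prepare GAM with 0, 0.05% and 0.1% GDCA, each with and without cells at your assay density, and add matching tubes for the other salts at 0.1%. Incubate them under your assay conditions and tilt them hourly to check flow. If thickening occurs only with cells, repeat the check for each strain.

Keep 0.1% GDCA if it stays fluid in your pilot, and use 0.05% if only 0.1% thickens. If both thicken, try a lower concentration or move to agar.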